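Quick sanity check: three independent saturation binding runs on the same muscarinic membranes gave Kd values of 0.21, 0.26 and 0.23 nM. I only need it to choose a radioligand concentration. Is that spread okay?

Yes, that spread is fine. The mean is 0.23 nM with a coefficient of variation of about 11%, which is good agreement for independent saturation runs. Use 0.23 nM and carry on, as a fourth run wouldn't change your choice.

For competition assays, I'd use about 0.2 to 0.25 nM radioligand. That occupies roughly half the receptors and usually gives a good balance between specific signal and background. Your IC50 values will be about twice the Ki for competitive ligands, and using either extreme of your Kd range in the Cheng-Prusoff correction would move Ki by only about 5%.

If counts are low, go up to 0.5 nM, which gives about 68% occupancy and IC50 values around three times Ki. If you instead want to estimate receptor number from a single concentration, use 2 to 2.5 nM for about 90% occupancy.

The main thing to watch at this affinity is ligand depletion. Keep total bound radioligand below about 10% of what you add. At 0.25 nM in 1 mL, that means no more than 25 fmol bound per tube, but in 200 µL it is only 5 fmol. If you exceed that, increase the volume or use less membrane. Count an aliquot of the working solution each time, too, so that your calculations use the actual concentration.

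Keep the buffer and temperature the same as in the saturation runs, and define nonspecific binding with 1 to 10 µM atropine. Allow at least the same incubation time, and longer for slowly dissociating competitors.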